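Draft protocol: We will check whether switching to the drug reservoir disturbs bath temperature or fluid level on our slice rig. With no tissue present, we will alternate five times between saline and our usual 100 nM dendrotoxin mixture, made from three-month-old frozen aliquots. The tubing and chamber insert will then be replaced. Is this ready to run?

Comments: Carryover into later recordings is the obvious worry, but replacing the wetted parts deals with it.

The plan also uses a long-stored solution, and such solutions can lose their original activity. Frozen dendrotoxin may do so within weeks, by an unknown route. In neurons this could erase a threshold shift of only 1.5 to 4 mV, even at matched interspike voltage, so nulls from stock over about four weeks old need confirming.

To mislead, however, the loss must affect the readout. These aliquots may well be weak, but temperature and fluid level do not depend on channel block. Proceed as drafted.

1. Use the existing aliquots.
2. Make the five switches at normal flow.
3. Compare temperature and level across each switch.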